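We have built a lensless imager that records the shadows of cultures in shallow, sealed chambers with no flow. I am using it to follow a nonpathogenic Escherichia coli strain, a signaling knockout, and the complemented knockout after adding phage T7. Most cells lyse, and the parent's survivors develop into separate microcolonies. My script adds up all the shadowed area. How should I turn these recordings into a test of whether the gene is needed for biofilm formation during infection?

Begin by finding out what casts a shadow when matrix cannot be made. Following lysis, matrix-deficient cells may collect into broad aggregates that the parent lacks. Your script would count them, so a defective knockout could match or even beat the parent. This is not established across species or phages, so check it in your chambers.

Record a matrix-null derivative with and without T7, alongside your three strains, for the entire experiment. In E. coli, that may mean removing several matrix components.

Segment all recordings identically and compare object areas over time. If the infected null makes objects larger than mature parental microcolonies, place an area ceiling between the two groups and use it in every chamber. Integrate inverted intensity over the objects below the ceiling, and tabulate the rest separately.

On fresh chambers, confirm that the infected null gives almost no signal and that both fused parental colonies and tiny knockout colonies are kept. Shift the ceiling slightly to see whether your conclusion holds. Finally, verify the defect and its rescue by matrix staining, which should become your main readout if sizes overlap.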